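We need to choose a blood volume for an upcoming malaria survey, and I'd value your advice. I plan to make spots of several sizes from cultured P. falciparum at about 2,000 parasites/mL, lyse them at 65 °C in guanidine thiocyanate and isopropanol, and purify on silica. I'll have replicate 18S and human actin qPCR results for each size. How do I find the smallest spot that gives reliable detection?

Most people would lyse overnight for maximum yield, check actin, and pick the smallest size that stays positive. At this density, however, overnight lysis leaves parasite DNA undetectable while actin improves. You could conclude that you need more blood when the incubation is responsible.

Lyse every size for one hour at 65 °C in 3 M guanidine thiocyanate with 16.7% isopropanol by volume, and purify straight away. Measure the alcohol accurately, since 10% sharply reduces the parasite signal. Include a blank and an established low-density positive spot in each batch, and repeat batches where either fails. Then calculate, for each size, the fraction of replicates positive for 18S.

Why overnight lysis does this is unsettled. Some isopropanol may evaporate, leaving the DNA intact but poorly bound to silica, although that is only a possibility. It doesn't alter the plan, as short lysis works whatever the explanation.

The effect is known from one cultured strain in laboratory-made spots, so confirm performance on field material. Choose the smallest volume that meets your detection target with one-hour lysis.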